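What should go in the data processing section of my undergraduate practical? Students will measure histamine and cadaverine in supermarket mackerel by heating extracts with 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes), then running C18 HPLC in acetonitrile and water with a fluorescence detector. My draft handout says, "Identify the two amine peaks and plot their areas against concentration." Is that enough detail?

Your students will have four amine peaks to find. Cadaverine supplies one, while histamine supplies three, far apart yet identical in mass and all carrying two labels. Have the class run histamine by itself at two strengths against a reagent blank to see which peaks belong to it. Beforehand, tune the gradient so that the last clears cadaverine, aiming for a resolution of 1.5 or more. Summed areas give a straight calibration line, though you can't promise they work better than one peak. Change the handout to say, "Add the three histamine areas in every standard and sample."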